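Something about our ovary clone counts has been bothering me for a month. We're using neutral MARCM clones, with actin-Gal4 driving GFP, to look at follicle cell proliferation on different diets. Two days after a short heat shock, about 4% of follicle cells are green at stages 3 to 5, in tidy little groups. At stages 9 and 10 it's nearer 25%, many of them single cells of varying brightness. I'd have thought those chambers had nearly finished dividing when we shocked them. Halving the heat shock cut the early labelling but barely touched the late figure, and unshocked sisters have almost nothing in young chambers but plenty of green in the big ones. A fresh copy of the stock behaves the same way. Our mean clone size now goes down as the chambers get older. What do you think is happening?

Most of your late green cells are probably not clones. My best bet is that Gal80 is failing to keep actin-Gal4 fully repressed, which can happen from about stage 6, probably because the driver becomes too strong. That would give single cells of varying brightness, independent of heat shock, in any copy of the stock. Counting them as one-cell clones then drags down your mean. Follicle cells stop dividing at about stage 6, so some real late clones will be small because they were induced near their last division, but those should depend on the shock.

The other candidate is leaky hsFLP, although that should give evenly bright groups and label young chambers too. To separate them, dissect unshocked females carrying actin-Gal4, UAS-GFP and tub-Gal80 but lacking FLP, or lacking the matching FRT on the homologue. If the late green persists, it isn't FRT mitotic recombination. If it vanishes, raise the flies at 18°C or try a tighter hsFLP insertion.

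For now, set aside the figures from stage 6 onward. I wouldn't subtract the background or drop single cells, since diet may alter the leak, and real singles are part of a slow proliferation phenotype. Score only stages where unshocked sisters are clean on each diet, using identical imaging settings. Your stage 3 to 5 counts are probably usable already. Compare cells per clone within a stage at a fixed time after the shock, and add phospho-histone H3 as an independent check, because diet also changes how quickly chambers move through the stages.

If you need the late stages, try a tub-Gal4 MARCM stock, testing it unshocked first. Failing that, use loss of ubi-GFP with twin spots, which avoids Gal80 altogether. Damaged cells can lose GFP and mimic those clones, so separate ovarioles gently with needles and pipette only after fixation, using 1000 µl tips. Dissect at three to four days for those stages, so that the chambers were still dividing well when shocked.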